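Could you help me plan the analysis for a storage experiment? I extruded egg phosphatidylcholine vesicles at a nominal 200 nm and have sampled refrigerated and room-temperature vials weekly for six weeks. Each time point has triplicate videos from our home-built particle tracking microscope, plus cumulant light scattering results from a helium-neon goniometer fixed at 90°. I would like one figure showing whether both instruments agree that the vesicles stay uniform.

Plot the number-weighted tracking results directly against the cumulant results. Converting them to intensity with a thin-shell factor is tempting, but it typically leaves the relative variance some 40% under the polydispersity index (PDI) without reconciling the means. With your optics, that factor probably suppresses the tails where storage changes could appear.

For each vial and week, fit the distribution by iterative maximum likelihood from a uniform start. Finish when chi-squared between observed and predicted mean squared displacement histograms moves by less than 1%. From counts Nᵢ at diameters dᵢ, obtain pᵢ = Nᵢ/ΣNᵢ, m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m².

Show m with the cumulant diameter in one panel and RV with PDI in another, including replicates and weighting labels. Claim uniformity only when both widths support it.

Expect widths within about 0.05 and tracking means up to 20% lower, or 25–40% lower as PDI approaches 0.3. Beyond that, check for aggregates and measure monodisperse beads on both instruments. These tolerances have limited support, so check them against your earliest samples.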